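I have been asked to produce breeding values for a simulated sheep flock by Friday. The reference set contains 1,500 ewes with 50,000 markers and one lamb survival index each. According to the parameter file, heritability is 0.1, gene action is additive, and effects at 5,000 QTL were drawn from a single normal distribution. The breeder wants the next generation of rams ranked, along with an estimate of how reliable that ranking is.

Before reaching for GBLUP, I should ask whether this is a case where it gets beaten. A tuned random forest can edge ahead on an additive trait when there are only about 50 QTL, especially with a flock this small and a heritability this low. That probably happens because a few loci then hold much of the variance and the trees can home in on them.

My file specifies 5,000 QTL from one normal distribution. Even the largest will contribute very little, so there are no dominant regions for trees to find. Scarce, noisy records do not create a forest advantage by themselves. Giving each marker the same prior variance describes this trait well, and I will use GBLUP as usual.

I will filter the markers, build the genomic relationship matrix for ewes and rams together, estimate variance components by REML and solve for the rams. Then I will correlate predictions with their true breeding values and check that the regression of true on predicted values has a slope near one. The breeder will get the ranking and that accuracy.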